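Normal serotonin in a rat's orbitofrontal cortex, months after a chemical lesion, seems to show that the surgery failed. Yet the transmitter can fall steeply for weeks and then return, probably because nerve fibres regrow. An assay at the end of a long experiment records the recovery.

Yeast geneticists face something similar when they test how well silenced DNA resists a foreign transcribing enzyme. Protection is strong two hours after the enzyme is induced, but looks feeble after prolonged exposure, possibly because the enzyme exploits brief openings. In both cases, a large difference shrinks while the experimenter waits.

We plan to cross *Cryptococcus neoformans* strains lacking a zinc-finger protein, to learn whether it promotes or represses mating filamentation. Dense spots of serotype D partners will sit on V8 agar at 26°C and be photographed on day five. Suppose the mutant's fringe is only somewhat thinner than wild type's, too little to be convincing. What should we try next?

Here too, a response is triggered and left unwatched, giving any initial difference time to vanish. Mixing corresponds to the surgery or induction, and the photograph to the delayed assay. Those cases predict an understated effect, but this fungus can do worse: a cross lacking a repressor can filament by about 8 hours and still finish with the thinner fringe, possibly because its response ends sooner. We could mistake a repressor for an activator.

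Results are mixed between laboratories, so check your own strains. Dilute equal mixtures until cells lie apart but wild type still filaments, and spread them on slides thinly coated with V8. Examine the sparse interior at about 8, 18 and 44 hours. Earlier onset with more interior filaments indicates that the gene represses filamentation, whatever the fringe shows. Later onset with fewer supports a promoting role.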